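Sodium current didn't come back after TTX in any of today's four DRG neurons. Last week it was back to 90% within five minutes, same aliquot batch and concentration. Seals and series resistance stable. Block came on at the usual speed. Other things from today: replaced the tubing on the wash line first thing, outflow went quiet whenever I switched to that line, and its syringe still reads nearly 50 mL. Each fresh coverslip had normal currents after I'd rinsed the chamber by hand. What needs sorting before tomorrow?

Your new wash line isn't delivering. The full syringe and quiet outflow mean the TTX never left the bath, which also fits with normal currents after hand rinsing.

Work through these in order, stopping when it flows:

1. Clear any air lock, the likeliest fault after a tubing change. Push solution through with the plunger until the bubbles are gone, then remove the plunger if the line is gravity fed.
2. Look for a closed stopcock, a kink or tubing badly seated in the pinch valve, and confirm that the valve opens when selected.
3. Disconnect at the manifold. Flow there means the port needs flushing. If there is none, replace the tubing, matching the old inner and outer diameters.

Then collect the output for a minute from both the wash and TTX lines and check that the rates match, typically 1 to 2 mL/min for bath perfusion. A little dye in the chamber will show whether it clears within a few minutes. If the line still won't run, move the wash to a spare channel.

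Tomorrow, use solutions at room temperature to limit bubbles, and confirm recovery on the first cell. Today's recordings are still usable for block, but exclude them from the washout analysis.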